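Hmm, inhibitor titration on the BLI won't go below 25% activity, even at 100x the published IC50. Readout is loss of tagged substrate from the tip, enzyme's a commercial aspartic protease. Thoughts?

My best bet is that the remaining 25% is substrate leaving the tip without being cut. Aspartic proteases are usually assayed at acidic pH, where His tags slip off Ni-NTA and some antibody captures weaken too.

Run loaded tips in buffer alone, enzyme alone, and enzyme plus top-dose inhibitor, all with matched DMSO. If the buffer slope matches the inhibited slope, your inhibition is already complete. Subtract that blank and refit, or switch to biotinylated substrate on streptavidin if the drift is large. If you're using Ni-NTA near pH 5.5 and have a drop holder, first try moving the final wash and digest from the tube into 4 µL drops. That can nearly stop the loss, probably because released substrate rebinds. Check that the blank is level, since it may still fall at lower pH.

If the extra loss needs enzyme, suspect a contaminating protease, particularly in a tissue-derived prep. Try 1 to 10 µM pepstatin A, which blocks most pepsin-like enzymes, then add 10 µM E-64 for cysteine cathepsins or 1 mM AEBSF for serine proteases. If either removes the remainder, include it routinely or buy a purer enzyme. Loss that survives all of these could be stock additives stripping the tip, so buffer-exchange the enzyme.

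Less likely, the inhibitor is precipitating or being used up. Make fresh dilutions, preincubate with enzyme for 15 to 30 minutes, and check that your top dose comfortably exceeds the enzyme concentration, since a nanomolar IC50 can mislead you there.

If it's still unclear, run the inhibited digest in solution on a gel to see whether any cleavage products really appear.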